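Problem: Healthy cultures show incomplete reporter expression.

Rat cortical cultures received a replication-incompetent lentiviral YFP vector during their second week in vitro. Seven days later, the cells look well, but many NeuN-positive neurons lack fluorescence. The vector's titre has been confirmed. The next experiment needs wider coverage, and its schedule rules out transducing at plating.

Adding Polybrene is the common response, but it damages neurons. The likely obstacle is their hyaluronan-rich matrix, which can have openings too small for the vector.

On the next attempt, include freshly prepared bovine testicular hyaluronidase at a final 10–30 U/mL when adding vector, and postpone feeding for at least two days. Choose 30 U/mL for maximum coverage, but do not escalate further. This range generally improves transduction without detectably increasing death. Validation is limited, especially beyond 12 days in vitro, so verify expression and viability beside wells given vector only.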